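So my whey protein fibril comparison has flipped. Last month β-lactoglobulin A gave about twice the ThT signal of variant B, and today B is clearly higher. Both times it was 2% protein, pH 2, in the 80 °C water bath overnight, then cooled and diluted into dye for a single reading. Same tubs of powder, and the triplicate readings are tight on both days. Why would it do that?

Most likely, variation between incubations exceeds the difference between variants. Tight triplicates from one heated sample only show that the reading is precise. I would check these in order:

1. Heating may have differed, and fibrils are often still growing after one night. Fix the duration and use identical, tightly capped tubes at equal depth.
2. Small pH or salt differences alter hydrolysis and assembly. Recheck pH after full dissolution, record the acid added, then filter and match concentrations by absorbance.
3. Clumps or weak gels make sampling uneven. Mix consistently and take separate aliquots into fresh, well-buffered dye.

Next, heat three independently prepared solutions per variant together, sample at 0, 4, 8, 16 and 24 h, and repeat another day. If the ranking still wanders, report no consistent difference.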